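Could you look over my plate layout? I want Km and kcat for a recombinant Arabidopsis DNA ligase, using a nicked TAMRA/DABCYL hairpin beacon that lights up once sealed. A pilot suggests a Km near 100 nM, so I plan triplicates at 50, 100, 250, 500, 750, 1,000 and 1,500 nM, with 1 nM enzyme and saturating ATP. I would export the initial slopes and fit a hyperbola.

A quick fit to that layout could underestimate both Km and kcat. Concentrated beacon can brighten late, so apparent rates fall while ligation carries on normally. Four of your seven concentrations exceed 300 nM, roughly where this can begin. That figure rests on thin evidence, so locate your own limit.

1. Move the series to 10, 20, 40, 70, 100, 140, 180 and 225 nM. Keep 300, 600 and 1,200 nM as diagnostic wells.
2. Read the raw traces, and set a cutoff safely below any lag or falling rate.
3. Check any downturn on a urea gel, using end-labelled, quencher-free substrate in matching reactions stopped early. Consider inhibition only if product (fraction ligated × concentration) falls there too.
4. Divide the retained slopes by the difference between the sealed and nicked beacon calibration slopes. Fit v = Vmax[S]/(Km + [S]), take kcat = Vmax/[E], and report your exclusions.

Twice Km reaches only two-thirds of Vmax, so kcat will be extrapolated. Include higher wells if they show no lag and match the gel.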